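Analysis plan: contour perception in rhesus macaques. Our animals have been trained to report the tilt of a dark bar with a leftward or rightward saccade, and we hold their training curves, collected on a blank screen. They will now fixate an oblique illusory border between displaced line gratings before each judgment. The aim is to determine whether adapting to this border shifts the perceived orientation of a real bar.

The primary test will show the bar on the adapting grating with its displacement removed and its lines shifted by half a spacing. All other line, field and aperture settings will be retained. The training screen is insufficient because a change of background can nearly erase transfer, mimicking separate mechanisms.

Three controls will share its mean luminance: uniform gray, lines ending irregularly short of the bar, and position-jittered orthogonal segments. The last two will have equal total line length. Adaptation blocks will be counterbalanced.

For each animal and background, we will model choices at orientation x as P(clockwise) = 1/(1 + exp(−a(x − b))). The outcome is the change in b from a new unadapted baseline on that background. The main contrast is matched minus mismatched within each animal, with bar adaptation as a benchmark. Slopes a will indicate whether texture impairs discrimination.

Support for this design comes from small human samples, so we will estimate the background effect in macaques directly. A null confined to gray will not be interpreted as independence.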